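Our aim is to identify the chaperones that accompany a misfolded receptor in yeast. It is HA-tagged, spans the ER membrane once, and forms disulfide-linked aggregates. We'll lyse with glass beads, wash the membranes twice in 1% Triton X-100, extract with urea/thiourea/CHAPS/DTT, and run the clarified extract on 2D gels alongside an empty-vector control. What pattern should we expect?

Your scheme assumes that an aggregate stays the same when the membrane around it is dissolved. Anchored aggregates can instead gather into larger, tougher masses, probably joined by their newly exposed membrane-spanning parts. If your washes do this to the receptor, it will leave in the clarifying spin, possibly taking trapped partners along. Expect Hsp70 and small heat shock protein spots to stand out against the control even so, but the receptor and any partners disulfide-linked to it may be weak or missing.

The step to change is the Triton wash, which can make these yeast aggregates insoluble in your extraction buffer. For each gram of wet cells, rinse the membranes in 1 mL of detergent-free lysis buffer, or skip rinsing. Don't substitute 1 M salt, which may remove large chaperones. Resuspend straight into 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, and mix for an hour at room temperature before clarifying.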